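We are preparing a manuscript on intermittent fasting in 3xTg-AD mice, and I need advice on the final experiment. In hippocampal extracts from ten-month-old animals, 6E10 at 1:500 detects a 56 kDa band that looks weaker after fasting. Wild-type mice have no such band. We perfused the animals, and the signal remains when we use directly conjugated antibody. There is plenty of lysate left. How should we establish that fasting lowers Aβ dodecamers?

Your mice express human P301L tau as well as human APP, and your wild-type controls lack both. Hippocampus from a tau-only transgenic can give a 6E10 band around 55 kDa, which size cannot distinguish from a dodecamer. Perfusion and direct conjugation address IgG but would leave tau binding untouched. Your weaker band could therefore reflect a change in tau.

1. Obtain tissue from a human tau line without human APP. This is the essential addition. Both rTg4510 and JNPL3 share your mutation. Match age, region and extraction, and tau isoform and expression where possible. PS19 carries P301S tau in an isoform that may migrate differently.
2. Run it beside fasted and freely fed samples, together with an APP transgenic lacking human tau, a background-matched wild-type and synthetic Aβ. Probe with 6E10.
3. Treat a duplicate, including the tau-only lane, with secondary alone to reveal IgG heavy chain at about 50 kDa.
4. Probe another for total human tau and compare positions and amounts. An empty tau-only lane on the 6E10 blot is informative only if that lysate has at least as much tau as yours.
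5. If the tau-only lane has the band, it cannot be human Aβ there. Suspect cross-reactivity if it needs the primary antibody, is missing from wild-type and comigrates with tau. Exclude your matching band from Aβ totals until identified, because all of it may be misassigned. Differing tau levels between lines make subtraction invalid.
6. Test whether tau immunodepletion removes your band relative to mock depletion, and whether Aβ40 or Aβ42 end-specific antibodies recover it.
7. Distinguish any bands restricted to APP-expressing mice from APP fragments, especially C99 near 12 kDa, before comparing diets.

The concern rests on an incidental observation in PS19, without confirmation that the protein is tau. Your band may still be Aβ, and these checks let you test that.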